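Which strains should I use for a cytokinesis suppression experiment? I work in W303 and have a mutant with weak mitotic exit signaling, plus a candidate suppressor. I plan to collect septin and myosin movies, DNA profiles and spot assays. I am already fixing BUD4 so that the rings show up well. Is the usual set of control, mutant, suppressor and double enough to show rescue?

Build that set twice, once with repaired BUD4 and once with the native truncation, for which a deletion is no substitute. The repair can change suppression itself. In cells overexpressing DMA2, hyperactive Tem1 restores septin clearance and proliferation either way, but restores division by cytometry only with the truncation. Using only repaired strains can therefore hide rescue, and pooling assays across backgrounds can overstate it. Confirm the defect with each allele, then score clearance, constriction, return of the 1C peak and growth separately in each. Not every suppressor depends on BUD4, so test yours.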